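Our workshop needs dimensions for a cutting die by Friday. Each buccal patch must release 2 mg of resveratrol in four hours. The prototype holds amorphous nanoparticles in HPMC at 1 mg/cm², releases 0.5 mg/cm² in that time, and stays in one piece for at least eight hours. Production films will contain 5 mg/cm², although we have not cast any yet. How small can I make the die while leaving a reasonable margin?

The standard calculation scales release by the square root of loading, giving about 1.8 cm², with 4 cm² as the supposedly safe size if release does not rise at all. Its flaw is that released mass can fall. Concentrated amorphous particles probably supersaturate a long-lived gel and leave precipitated drug inside. If just 3% escaped, you would need over 13 cm².

Hold the order until you have done the following.

1. Hand-cut films at 5 mg/cm² and measure their release beside the prototype, in enough medium to dissolve everything. This behavior is not established for resveratrol, so your measurement decides.
2. Include a hydroxypropyl starch film at the same loading, and confirm that it disintegrates sooner. Changing the matrix is your best prospect if HPMC fails. Do not spend the week on plasticizers or additives that improve the prototype.
3. Calculate area as 2 mg ÷ (measured payload × measured four-hour fraction released). For example, 70% of 5 mg/cm² would require about 0.6 cm².
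4. Set the margin from replicate variation and content uniformity, and check for crystallization during storage before production.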